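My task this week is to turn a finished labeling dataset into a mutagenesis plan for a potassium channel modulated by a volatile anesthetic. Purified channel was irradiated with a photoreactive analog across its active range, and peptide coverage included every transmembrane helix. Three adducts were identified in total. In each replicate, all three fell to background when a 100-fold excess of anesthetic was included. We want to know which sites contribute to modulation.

Filtering by competition can lose real sites when labeling persists despite excess parent, as it may if the probe binds more tightly or both molecules share a cavity. I would call such sites unresolved and weigh their saturation curves and structural support. Here every adduct was protected, so the filter discards nothing and there is nothing to rescue. I will advance all three as usual, model the pockets within a couple of helical turns of each label, and test lining mutants for baseline current and anesthetic response.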